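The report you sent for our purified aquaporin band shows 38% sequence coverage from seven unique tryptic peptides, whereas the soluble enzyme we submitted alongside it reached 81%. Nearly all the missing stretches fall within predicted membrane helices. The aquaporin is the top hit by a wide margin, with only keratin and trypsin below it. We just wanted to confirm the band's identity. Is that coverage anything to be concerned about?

No, 38% coverage is a good result for an aquaporin, and seven unique peptides with a clear lead over other hits confirm the band's identity.

Trypsin cuts after lysine and arginine, which are scarce in membrane helices. Those regions therefore give long, hydrophobic peptides that extract poorly from the gel and are rarely detected. Soluble enzymes yield many more suitable peptides, which explains the 81%. Keratin is routine handling background, and the trypsin comes from the digest.

You can go ahead without further analysis, and report the protein as identified by mass spectrometry from seven unique tryptic peptides covering 38% of the sequence.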